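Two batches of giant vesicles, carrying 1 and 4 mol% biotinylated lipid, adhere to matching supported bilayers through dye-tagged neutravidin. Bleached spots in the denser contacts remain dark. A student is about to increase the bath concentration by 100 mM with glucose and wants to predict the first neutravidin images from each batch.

The images arise as expelled water lifts blisters within each contact.

**Will the seemingly fixed linkers stay beneath the blisters?** No. Bleaching tests thermal motion, whereas stretching drives bonds sideways much more strongly, leaving dark holes.

**How will the batches differ?** Crowding hinders water and solute transport, making holes smaller and more peripheral at 4 mol%, though still essentially linker-free.

**Does darkness mean breakage?** It need not. Constant summed contact fluorescence, after background and bleaching corrections, supports intact displacement. Evidence for such conservation is limited, so check each batch.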